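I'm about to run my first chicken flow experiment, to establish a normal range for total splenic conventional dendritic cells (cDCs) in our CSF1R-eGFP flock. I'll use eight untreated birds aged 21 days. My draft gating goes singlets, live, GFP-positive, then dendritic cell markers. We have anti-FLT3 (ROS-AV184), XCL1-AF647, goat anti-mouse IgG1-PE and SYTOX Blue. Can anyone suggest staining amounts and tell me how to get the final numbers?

Move the GFP gate to the very end, and define cDCs as the FLT3-high XCR1-positive cluster among all live singlets. Some splenic cDCs in that line are dim or dark for GFP. At 21 days your draft can miss roughly one in five, while the plots inside the gate look perfectly normal.

For staining, give the cells 30 minutes on ice with 0.1 µg/ml anti-FLT3 and 0.2 µg/ml XCL1-AF647, your probe for XCR1. Follow with the PE secondary at 1/2000. Use SYTOX Blue at 1/4000 from a 1 mM stock, and don't skip it, because XCL1 can stick to dead cells that have no XCR1.

Make sure the cytometer isn't thresholding on GFP. Check your gates with fluorescence-minus-one tubes, and stay above the weak FLT3 staining, where some macrophage-like cells sit.

For cells per spleen, multiply the cluster's fraction of live singlets by your live splenocyte count. Tally its green and non-green members in every bird instead of adding a standard correction, and build your normal range from the two together.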